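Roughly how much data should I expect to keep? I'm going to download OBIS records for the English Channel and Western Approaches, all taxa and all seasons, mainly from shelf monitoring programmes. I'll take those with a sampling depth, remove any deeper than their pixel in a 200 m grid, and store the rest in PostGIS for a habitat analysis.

Best answer: That depends on how many true values crowd against your cutoff. Where many do, rejections reflect everyday imprecision as well as blunders, and can far outnumber them.

Seabed samples crowd against yours, and one failed station takes its whole species list along. Probably because of this, an intuitive allowance such as 20% can be much too low.

Budget provisionally for losing half of the records with depths, largely on the shelf, and for only about 5% of survivors being benthic. Labs get mixed results, so check with a random sample. Run a coarse test first, excluding records reported below 500 m but positioned on that contour's shallow side, which may remove about 0.3%. Then run the pixel test with a tolerance based on reported depth accuracy, flagging failures instead of deleting them, and quote the two percentages separately.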